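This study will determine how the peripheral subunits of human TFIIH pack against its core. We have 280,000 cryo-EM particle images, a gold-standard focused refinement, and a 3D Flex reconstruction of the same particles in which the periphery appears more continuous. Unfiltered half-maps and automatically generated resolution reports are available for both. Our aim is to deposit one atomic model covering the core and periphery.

Before building, we will plot each reconstruction's half-map Fourier shell correlation to Nyquist, unmasked and with an identical tight mask. Masked curves alone can conceal solvent noise correlated through the shared deformation model, and how often this happens is unknown.

Unmasked high-frequency correlation found only after 3D Flex will be treated as probable overfitting. That map will then guide only restrained fitting of mobile subunits, filtered to their local resolution and well short of the affected range. Full-model refinement will use the focused map with reference restraints. A clean curve with improved density will permit refinement against the flexible map.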